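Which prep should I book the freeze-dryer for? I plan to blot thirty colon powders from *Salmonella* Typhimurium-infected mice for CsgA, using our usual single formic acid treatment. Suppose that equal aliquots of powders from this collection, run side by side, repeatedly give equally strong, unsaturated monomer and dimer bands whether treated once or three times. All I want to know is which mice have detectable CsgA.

Book it for your usual single treatment. Add 500 µL of 90% formic acid in the hood to the washed, SDS-insoluble pellet from 50 mg of powder, hold it at −80°C for an hour, and dry it for 24 hours on an acid-compatible machine. Dissolve in 50 µL of sample buffer, clarify, and run 20 µL with no boiling.

The reason people default to three rounds is that one can leave the curli signal from infected mouse colon sitting in the well while a purified standard resolves nicely. That matters when the standard is your only evidence of recovery, or when extra rounds strengthen your tissue bands.

In the case you describe, you have the relevant comparison on your own material. The aliquots are equal, the agreement repeats, and the bands are unsaturated, so the detector isn't masking a difference. Two more days of drying would buy no detectable signal.

As with any curli blot, transfer the wells, include your standard and uncolonized tissue, and call blanks "CsgA not detected." Go ahead with one round for all thirty.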